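An hour after a mouse receives Fenestra LC, a CT scan mainly shows blood vessels. A spontaneous pancreatic tumour can take until the next day to light up, retaining this contrast agent by an unknown mechanism. The early image understates what the tumour can accumulate.

Half an hour after leaving food, nematodes lacking one inhibitor of sensory signalling are hypersensitive to quinine. Worms lacking two still seem unresponsive, but catch up later, possibly because their excess signalling takes longer to subside. What links the cases is a measurement that closes before the slower subject has responded.

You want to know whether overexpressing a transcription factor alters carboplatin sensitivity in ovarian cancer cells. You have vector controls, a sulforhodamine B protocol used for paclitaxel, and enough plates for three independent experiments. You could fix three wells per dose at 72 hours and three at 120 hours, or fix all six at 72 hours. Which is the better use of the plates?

The second design stakes everything on a stopping time taken from another treatment. Whenever the new response develops more slowly, that turns delay into apparent absence.

| Part | Imaging | Worms | Your assay |
|---|---|---|---|
| Quick case | Vessels | Single mutant | Paclitaxel |
| Slow event | Tumour uptake | Double mutant's switch | Carboplatin killing |
| False verdict | No uptake | Insensitive | No resistance |

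Notice that the lag in your assay probably lies with the sensitive cells, which arrest but still stain. Their persistence would shrink the apparent gap between the lines. Also, cultures keep growing while you wait, so a later reading needs room in the well.

Choose the two durations. Carboplatin curves can be superimposed at 72 hours and more than tenfold apart at 120, although the evidence is thin and neither figure is universal. Extra wells cannot reveal this, and success with paclitaxel says nothing about it. Try 2,500 to 5,000 cells per well, extend the dilutions downward, and fix a plate at dosing so that you can correct for unequal growth. Normalize each line to its own untreated wells, and report modified IC50 divided by control IC50 separately for each exposure.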